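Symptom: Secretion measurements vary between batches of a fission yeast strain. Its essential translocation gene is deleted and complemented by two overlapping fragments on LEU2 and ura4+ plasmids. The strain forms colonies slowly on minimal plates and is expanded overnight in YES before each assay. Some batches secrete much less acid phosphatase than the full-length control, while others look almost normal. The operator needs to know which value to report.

Likely cause: Recombination across the overlap may have restored the intact gene. Viability then requires only one plasmid, and faster revertants can mask the defect after a single night in YES.

Remedy: Report neither value yet. Restart from frozen stock and use minimal medium lacking leucine and uracil for every plate and culture, including the final overnight. This probably removes recombinants that shed a marker. Because some could keep both, and this cause is unconfirmed, immunoblot each batch for both fragments beside the control. Reject batches containing full-length protein.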